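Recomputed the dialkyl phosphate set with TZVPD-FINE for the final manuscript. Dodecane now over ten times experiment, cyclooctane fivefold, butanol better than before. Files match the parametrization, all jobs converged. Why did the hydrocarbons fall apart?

Most likely you have hit a limitation of the FINE parametrization. In diethyl phosphate liquids it can greatly overestimate hydrocarbons while doing well for alcohols, ketones and ethers. It is a separate fit with different hydrogen bonding and dispersion terms, so a higher level need not be more accurate. Assuming these are limiting activity coefficients, both errors come to roughly 0.2 in ln gamma per carbon, which suggests a systematic penalty on nonpolar surface.

Rerun with BP-SVP-AM1, using AM1 geometries and BP/SVP single points. Although cheapest, it tends to come closest for hydrocarbons in these liquids, running somewhat low, while TZVP runs lower still. Evidence for that ordering is mixed, so check it against your measurements.

Then check these in order:

1. Plot the ln gamma residual against solute surface area for each level. A steady slope supports model bias, and comparing the energy contributions for dodecane should help locate it.
2. Check the ion convention. Values calculated with separate ions must be halved for comparison with experiment. That could remove a factor of two, but it would shift butanol too and leave the size trend.
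3. Compare conformer sets and combinatorial settings between the runs. Folded ion side chains expose less nonpolar surface, so rerun one liquid with matching conformers.
4. Check the reference data. Adsorption at the liquid surface can make chromatographic values for large alkanes too low, so prefer data corrected using several column loadings.

If the gap survives, use the level with the smallest root mean square ln gamma error for each solute class, and put the full comparison in the supporting information. Report errors by class, and avoid choosing a different level for each compound.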